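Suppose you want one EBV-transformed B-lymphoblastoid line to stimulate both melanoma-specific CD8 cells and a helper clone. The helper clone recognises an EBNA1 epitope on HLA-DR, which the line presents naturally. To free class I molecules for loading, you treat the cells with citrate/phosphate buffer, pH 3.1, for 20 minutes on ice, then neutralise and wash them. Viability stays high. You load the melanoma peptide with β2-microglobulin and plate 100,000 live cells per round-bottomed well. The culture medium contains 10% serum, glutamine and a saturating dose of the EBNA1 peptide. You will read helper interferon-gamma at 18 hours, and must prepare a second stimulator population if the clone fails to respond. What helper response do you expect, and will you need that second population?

Twenty minutes at pH 3.1 is a long strip, given that a minute or two is generally enough to dissociate class I complexes. Class I removal should have levelled off early, so the additional time mainly offers opportunities for collateral damage. The question is whether any of that damage reaches the helper readout.

HLA-DR is considerably more acid-stable than class I and normally loads peptide in acidic compartments. Still, this exposure could dislodge some naturally presented EBNA1 peptide or damage some surface DR. If the assay depended on that sparse endogenous epitope, I would worry about a weak response while the cells replenished it.

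Here, however, the medium contains a saturating dose of the same peptide throughout the coculture. Surviving DR can bind it, and living, unfixed cells should deliver fresh DR to the surface over the following hours. A clone needs only a small fraction of those molecules occupied. An assay lasting an hour or two might expose a recovery lag, but 18 hours of accumulated interferon-gamma should largely absorb it.

Could the peptide dose mislead me in either direction? Serum proteases could exhaust a trace amount, but a saturating dose should load the cells well before that matters. Very strong stimulation can cause receptor downregulation or activation-induced death, though I would expect substantial cytokine release first. The melanoma peptide and β2-microglobulin are unlikely to compete meaningfully for DR.

High viability does not prove that presentation is intact, but it argues against wholesale injury, and the washes should remove the acid. With 100,000 live stimulators gathered in a round-bottomed well, contact should be plentiful even if each cell presents somewhat less efficiently.

I expect a strong helper interferon-gamma response, close to that with unstripped cells given the same peptide, and I would not prepare a second stimulator population. I would include stimulator-only wells to confirm that the cytokine depends on the clone. I am quite confident of this forecast, although a positive result will not tell me whether natural EBNA1 presentation survived the acid.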